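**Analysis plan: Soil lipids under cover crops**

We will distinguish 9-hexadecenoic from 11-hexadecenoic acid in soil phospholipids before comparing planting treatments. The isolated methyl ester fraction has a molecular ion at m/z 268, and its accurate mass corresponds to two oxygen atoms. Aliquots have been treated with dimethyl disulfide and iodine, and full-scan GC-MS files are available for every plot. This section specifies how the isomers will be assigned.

We will read the products as conventional bis(methylthio) adducts. An allylic acetate would instead give mostly rearranged mono(methylthio) alkenes, as would an allylic alcohol's adduct after acid hydrolysis. Here, the methyl ester accounts for both oxygens, so neither group is present.

We will therefore locate adducts at m/z 362 and use cleavage between the sulfur-bearing carbons. Coeluting ions at 145 and 217 will identify the 9-isomer, while 117 and 245 will identify the 11-isomer. If both pairs occur, we will report two native fatty acids.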